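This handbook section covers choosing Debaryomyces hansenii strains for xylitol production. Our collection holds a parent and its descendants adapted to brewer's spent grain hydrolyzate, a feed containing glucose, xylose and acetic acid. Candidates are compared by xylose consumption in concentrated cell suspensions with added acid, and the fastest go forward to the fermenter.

1. Raise every strain on glucose and, separately, on xylose. Xylose alone conceals improvements in changing sugars.
2. Harvest before sugar runs out, because glucose depletion can relieve repression. Wash and assay identically.
3. Divide xylose consumed by mean biomass and time since inoculation, so that lag counts.
4. Compare with the parent within each preculture. If the orders conflict, prefer the glucose-grown one, because our feed imposes that change.
5. Check xylitol production in hydrolyzate, since evidence for such reversals is sparse and comes from another species.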